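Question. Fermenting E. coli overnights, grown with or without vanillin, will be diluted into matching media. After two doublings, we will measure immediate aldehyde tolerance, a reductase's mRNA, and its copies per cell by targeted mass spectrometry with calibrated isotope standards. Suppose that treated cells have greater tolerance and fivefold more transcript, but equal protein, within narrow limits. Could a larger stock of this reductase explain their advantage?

Model answer. Ratio compression from isobaric tags is the obvious worry, but this calibrated assay doesn't use them.

Sampling comes soon after transfer, when cells still bear the marks of earlier conditions. An untreated overnight can induce aldehyde detoxification genes even more strongly than a treated one. Its descendants may inherit enough enzyme to conceal induction, despite matched media and without classic stationary-phase genes standing out.

That would mislead anyone inferring how much protein was being made. This question, however, concerns how much is present when tolerance is tested, and an inherited molecule counts just as a new one does. Carryover may well explain why the amounts are equal, but they remain equal.

Take the measurement at face value, with no extra preculture. Report copies per cell with confidence intervals, and conclude that a larger stock of this reductase doesn't explain the advantage at this harvest.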